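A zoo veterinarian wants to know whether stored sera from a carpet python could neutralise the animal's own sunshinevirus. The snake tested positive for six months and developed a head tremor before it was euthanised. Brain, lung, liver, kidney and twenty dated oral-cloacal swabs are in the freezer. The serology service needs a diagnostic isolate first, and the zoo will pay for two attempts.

**Does the tremor make brain the best source?**

It does not. In long-standing infection, damaged brain seldom grows virus, and without an isolate the serology cannot begin.

**What should the two attempts use?**

Run qPCR on all twenty swabs and culture the strongest after clarification and 0.45 µm filtration. Spend the other attempt on liver and kidney, homogenised together and clarified.

**Why trust a specimen from such a dirty site?**

Pythons shed infectious virus for months, and repeated sampling catches the peaks. Filtration, with antibacterial and antifungal agents in the medium, controls the contaminants.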